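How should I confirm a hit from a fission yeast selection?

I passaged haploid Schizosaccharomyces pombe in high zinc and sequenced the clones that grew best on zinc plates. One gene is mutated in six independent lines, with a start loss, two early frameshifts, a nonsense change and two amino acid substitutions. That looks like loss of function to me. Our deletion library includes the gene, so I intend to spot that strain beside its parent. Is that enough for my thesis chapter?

If that strain grew poorly on zinc, you could end up rejecting the correct gene. Your mutations look destructive, but they do not establish complete loss. Residual or altered function is possible, and a deletion can be sensitive to the very condition that the evolved alleles protect against. Test the mutations you actually found.

1. Pick several, including a substitution and an apparent null such as the start loss.

2. Make each exact nucleotide change at the native locus in your unevolved ancestor, leaving all other coding and regulatory sequence intact. If you use a marker, put the same insertion in the wild-type control. These strains matter most, so build them even if you can build nothing else.

3. Spot tenfold dilutions of the ancestor, each rebuilt strain and its evolved clone together, on your exact zinc selection medium and on medium without the extra zinc. Add the library deletion and its parent for comparison. Do not swap in another metal or a zinc-responsive reporter, because the deletion can agree with your alleles there and still do the opposite under selection.

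4. Call an allele sufficient when its rebuilt strain grows like its evolved clone. Call it equivalent to the deletion only if those two also match on zinc. A sensitive deletion does not rule out the gene.

5. Backcross the evolved clone for an independent check. Two resistant spores per tetrad point to one locus. Sequence separate pools of about twenty resistant and twenty sensitive spore clones. A causal or tightly linked variant should approach 100% and 0% of reads respectively, with unlinked passengers near 50%. Score a heterozygous diploid too, remembering that a recessive allele need not be null.

If the rebuilt strains fall short, use the cross to find other contributors. Deletions often do mimic such alleles. Evidence for reversals is narrow and their frequency is unknown, so let your zinc plates decide.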